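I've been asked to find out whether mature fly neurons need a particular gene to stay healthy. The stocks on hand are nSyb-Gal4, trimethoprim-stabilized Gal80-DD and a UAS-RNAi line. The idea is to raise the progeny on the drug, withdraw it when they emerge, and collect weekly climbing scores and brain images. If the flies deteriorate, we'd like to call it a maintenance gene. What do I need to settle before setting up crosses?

My claim depends on the neurons developing normally, so rearing temperature comes first. I'd normally use 25°C, but there nSyb-Gal4 stays substantially active despite the drug. With Vps13D RNAi, nearly all pupae eclose, yet the adults climb badly from the start. I could easily read that sort of damage as fast degeneration.

At 18°C the driver is weaker and repression is much more complete. How much the leak matters for my hairpin isn't established, so I'll take the cooler condition as my default, together with 1 mM trimethoprim from egg to eclosion. New adults will go onto plain food at 25°C.

I also need a control RNAi raised identically. I'll compare climbing on day 1, and dissect animals before induction to score a cellular phenotype of the knockdown, since faint leak can leave climbing intact. Anything already abnormal gets reported as developmental, and only defects that appear later will count toward maintenance.

I'll book the 18°C incubator and allow about three weeks for the progeny to emerge.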